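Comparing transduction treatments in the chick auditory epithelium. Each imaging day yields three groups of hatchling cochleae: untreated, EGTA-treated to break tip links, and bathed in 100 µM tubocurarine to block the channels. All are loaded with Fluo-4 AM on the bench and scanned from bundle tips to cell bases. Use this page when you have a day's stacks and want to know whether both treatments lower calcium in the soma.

These images combine light from cytosolic dye with light from dye apparently trapped in organelles below the cuticular plate. The second source persists when transduction stops, even after brief room-temperature loading, and so makes upper-soma measurements understate both effects.

1. Reslice along the cell axis and check exposure, because bundle settings can saturate somata.
2. Plot lengthwise intensity in several cells per group. Trapping is inferred, so verify where the unresponsive puncta lie.
3. Place boxes between mid-soma and a point just inside the basal pole, where the signal follows the cytosol. If puncta reach lower, shift the top edge identically across groups. This placement matters most.
4. Reject intensely bright, extruding cells and those with splayed bundles. Dimness cannot identify damage, because treatment also dims bundles.
5. Divide mean intensities by that day's untreated mean, using many cells because individuals vary widely. Expect roughly half after EGTA and perhaps slightly less than half with tubocurarine. These are uncalibrated ratios.
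6. If only the bundles dim, recheck the boxes, since stray puncta can conceal a somatic response.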